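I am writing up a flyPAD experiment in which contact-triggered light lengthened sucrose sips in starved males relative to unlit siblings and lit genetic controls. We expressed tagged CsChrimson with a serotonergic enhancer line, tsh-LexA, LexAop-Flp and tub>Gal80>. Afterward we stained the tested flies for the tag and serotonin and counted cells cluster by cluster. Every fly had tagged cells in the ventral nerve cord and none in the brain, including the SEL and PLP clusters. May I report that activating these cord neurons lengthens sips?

Yes, report that activating these nerve cord neurons lengthened sips in starved males, and give the effect size and confidence interval against each control. Such a claim fails when a tsh intersection leaves brain cells labeled. With Trh-Gal4, for example, a few PLP cells and possibly sugar-responsive SEL cells can remain, so the effect must be assigned to the combined population. You counted those clusters in the very animals you tested and found no effector there or elsewhere in the brain. Your attribution can stand as written.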